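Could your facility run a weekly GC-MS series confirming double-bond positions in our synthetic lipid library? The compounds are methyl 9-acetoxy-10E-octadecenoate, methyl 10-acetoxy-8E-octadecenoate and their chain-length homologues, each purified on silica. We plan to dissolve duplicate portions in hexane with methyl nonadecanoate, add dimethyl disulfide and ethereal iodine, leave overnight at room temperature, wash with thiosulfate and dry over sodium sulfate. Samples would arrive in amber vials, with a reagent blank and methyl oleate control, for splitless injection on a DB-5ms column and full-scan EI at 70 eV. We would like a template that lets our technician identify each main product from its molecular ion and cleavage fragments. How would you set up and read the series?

The template would depend on dimethyl disulfide adding across the original double bond and leaving everything else alone. For methyl oleate, we expect a molecular ion at m/z 390 and fragments at 173 and 217. Simple addition to your C18 acetates would give 448.

The E geometry may slow addition, but it does not move the cleavage site. The heavier adducts should also elute from a DB-5ms with a suitable temperature ramp, so neither point rules out the method.

When we draw the structures, though, each acetate is allylic. Iodine-promoted addition passes through a sulfur-bridged cation, which the neighbouring acetate can attack, allowing it to migrate. The acetate can also leave, opening routes to allylic rearrangement and methylthio substitution. The main product may therefore have a different mass, or carry sulfur on carbons that were never doubly bonded. Methyl oleate lacks this chemistry, so it could look perfect while the technician misassigns the library.

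We could remove the acetate and run the trimethylsilyl ethers, but their fragments chiefly locate the oxygen and give only indirect evidence for the alkene. Cold ozonolysis with a reductive workup cuts the double bond itself, without forming an allylic cation. The 9-acetoxy-10-ene should give octanal, of mass 128, and an acetoxy aldehyde ester of mass 258. The 10-acetoxy-8-ene should give methyl 8-oxooctanoate, of mass 172, and 2-acetoxydecanal, of mass 214. Homologues shift the relevant piece by 14 per methylene.

I would make one change and base the weekly series on reductive ozonolysis, establishing the template with the two named compounds. We keep your duplicates, internal standard, blank and oleate control, and start acquisition early enough to catch the short aldehydes. The technician matches the predicted pieces by retention time and spectrum, since aldehyde molecular ions can be weak. I am fairly confident that the disulfide route risks misleading assignments, though unsure which side product would dominate.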